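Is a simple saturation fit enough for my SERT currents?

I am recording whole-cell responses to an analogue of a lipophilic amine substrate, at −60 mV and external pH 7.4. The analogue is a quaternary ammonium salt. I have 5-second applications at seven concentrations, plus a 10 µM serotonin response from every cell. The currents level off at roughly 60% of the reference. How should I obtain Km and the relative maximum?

Most people would normalize to serotonin and fit a hyperbola, and that is right for your compound. Subtract the baseline, divide each steady current by the same cell's reference, and fit I = Imax·C/(Km + C). Report both parameters with their variation across cells, along with voltage, pH and solutions.

A low maximum becomes suspect when a lipophilic amine can shed a proton and cross the membrane. It then inhibits from inside and leaks out during washing to reactivate the transporter. Such compounds need recording at pH 5.5 from the start, with a direct switch into saturating blocker to test any slow decay.

Yours is quaternary, so it stays charged at every pH and has no neutral base to diffuse in. Acidifying the bath would remove nothing. Keep your pH 7.4 data and report the plateau as the compound's maximal current under those conditions.

Findings on that artifact vary between labs, so inspect your own traces and residuals as you normally would, checking for a stable plateau and a clean return to baseline.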